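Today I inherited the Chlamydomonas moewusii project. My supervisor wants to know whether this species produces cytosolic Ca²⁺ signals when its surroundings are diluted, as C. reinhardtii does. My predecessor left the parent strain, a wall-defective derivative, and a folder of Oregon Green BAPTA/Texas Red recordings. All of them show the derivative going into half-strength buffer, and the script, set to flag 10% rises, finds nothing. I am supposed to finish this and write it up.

I cannot call this species unresponsive yet. In C. reinhardtii, wall-deficient cells can ignore a dilution that excites walled cells, although salt can reverse that ranking. My priority is therefore to image the walled parent beside the derivative. I will switch quickly to deionized water plus 50 µM CaCl₂, since twofold dilution may trigger nothing. I will count ratios above 1.03 times baseline for two or more consecutive frames, because 10% could hide most spikes. The wall's role is unproven and may differ here, and I must check that cutoff against unstimulated traces.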